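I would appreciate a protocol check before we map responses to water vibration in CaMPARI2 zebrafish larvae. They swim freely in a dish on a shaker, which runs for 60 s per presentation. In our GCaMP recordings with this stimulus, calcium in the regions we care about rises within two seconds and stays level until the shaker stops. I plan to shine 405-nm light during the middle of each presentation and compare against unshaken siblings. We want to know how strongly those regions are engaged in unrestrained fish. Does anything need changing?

Your schedule is sound. Light onset needs special care when the activity is a brief burst, such as a single escape. CaMPARI2 then tends to label best about 500-750 ms after the stimulus, and an earlier flash can arrive before it is fully convertible. Experience with that lag varies between labs, so anyone mapping brief events should test it locally. Your calcium, however, holds a plateau for nearly a minute. By the middle of it, a subsecond lag has long since passed, so illuminate during the stimulus as planned.

1. Screen the larvae for green fluorescence, and confirm that the line expresses in your regions of interest.
2. Assign siblings randomly to shaken and unshaken groups, and let both settle in identical dishes for the same time.
3. Measure irradiance where the fish swim, and check that it is even. A total of 12.5-25 s at about 1.1 W/cm² is a reasonable starting dose.
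4. Divide that exposure among presentations, keeping all of it within the plateau. Allow rest between presentations, and monitor the water temperature.
5. Give the unshaken group exactly the same light schedule, since larvae can see it. Keep a few fish unilluminated to measure background red fluorescence.
6. Film the sessions to confirm that the light does not disrupt the response to vibration.
7. Image both channels with fixed settings, alternating between groups, and register each brain to an atlas.
8. Subtract background and calculate the red/green ratio, R, for each region. Report log2(R / median unshaken R), treating each fish as one replicate.

Look over the first batch before collecting the rest. The regions that responded in your GCaMP recordings should be redder in shaken fish. Describe the result as a map of sustained activity during vibration, because cells that respond only when the shaker starts or stops will be largely missed.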